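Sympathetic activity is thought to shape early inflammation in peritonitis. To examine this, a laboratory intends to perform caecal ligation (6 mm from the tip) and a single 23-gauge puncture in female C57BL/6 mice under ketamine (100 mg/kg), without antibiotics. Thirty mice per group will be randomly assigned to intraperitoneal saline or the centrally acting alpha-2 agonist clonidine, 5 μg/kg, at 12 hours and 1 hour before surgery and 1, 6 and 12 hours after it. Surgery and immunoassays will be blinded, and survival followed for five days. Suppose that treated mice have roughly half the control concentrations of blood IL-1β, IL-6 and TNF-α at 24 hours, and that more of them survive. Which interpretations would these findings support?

If this result were to mislead you, the cause would be something that travels with clonidine, since randomisation and blinding cannot separate one action of a drug from another. Blood pressure is the obvious candidate. To explain your findings, a fall would have to be substantial and also beneficial. However, 5 μg/kg is a low dose for a mouse, so I would expect a modest effect, and serious hypotension in sepsis should worsen gut perfusion and survival. It is an unlikely source of false protection. Any small fall would also be largely a consequence of the reduced sympathetic outflow you are studying.

The anaesthetic deserves a closer look. Ketamine alone stimulates sympathetic outflow and gives unreliable surgical anaesthesia in mice, while alpha-2 agonists add sedation and analgesia. Treated animals might therefore simply have a less stressful operation. This dose is well below those usually needed for marked sedation in mice, so I doubt that deeper anaesthesia would halve cytokines a day later, although ketamine could enlarge the sympathetic response available to suppress. Both groups need adequate anaesthesia and analgesia regardless, so agree these with your vet and record recovery times and temperature.

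The remaining gap is the site of action. Clonidine also reaches peripheral alpha-2 receptors and imidazoline sites, and it increases vagal activity. These are credible contributors that your design cannot distinguish, but they limit only the mechanistic claim.

The findings would support the conclusion that clonidine, begun before surgery, reduces circulating inflammatory cytokines at 24 hours and improves five-day survival in this model. They would be consistent with sympathetic activity promoting harmful early inflammation. They would not establish that lower cytokines caused the survival benefit, or that clonidine works in established or antibiotic-treated sepsis. Noradrenaline measurements, an independent means of reducing sympathetic activity and a delayed-treatment arm would be the useful next steps.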